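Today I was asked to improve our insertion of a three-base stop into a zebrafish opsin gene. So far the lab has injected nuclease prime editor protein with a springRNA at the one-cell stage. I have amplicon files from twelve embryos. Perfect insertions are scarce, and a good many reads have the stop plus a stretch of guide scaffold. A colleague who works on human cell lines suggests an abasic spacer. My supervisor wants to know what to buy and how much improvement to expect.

It is tempting to count every scaffold read as a perfect insertion waiting to be rescued, but I cannot promise that. The spacer should reduce read-through, yet in fish embryos that does not translate into a detectable increase in exact alleles. Why human cells behave differently is unknown. My forecast for that purchase is no change.

What my guide lacks is a way to specify the far junction. A homology arm probably does that by annealing, and I can reasonably hope for several times our current rate. I will ask for an end-protected pegRNA whose scaffold is followed by a 13-nt homology template, the reverse complement of the stop, and a 12-nt primer-binding site. I get the template and binding site by reverse-complementing the PAM-containing strand just downstream and just upstream of the cut, respectively.

Not many loci have been tested, so I will inject old and new guides side by side, hold the embryos at 32°C, and sequence about ten from each individually. I will judge them on exact reads over all reads. Dividing by edited reads alone could reward a guide merely for making fewer mistakes.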